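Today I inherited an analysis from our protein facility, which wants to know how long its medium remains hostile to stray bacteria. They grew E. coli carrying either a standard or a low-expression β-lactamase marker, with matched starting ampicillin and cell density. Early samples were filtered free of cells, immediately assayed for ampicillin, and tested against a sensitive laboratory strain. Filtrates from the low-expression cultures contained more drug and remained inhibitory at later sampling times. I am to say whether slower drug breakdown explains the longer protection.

My first thought is that weakening this marker does two things: it spares ampicillin and reduces what the cell spends on β-lactamase. If I were explaining better plasmid retention during induction, either could be responsible, and I would need both constructs grown without antibiotic before crediting selection.

But these samples were filtered. No carriers are competing with the sensitive strain in the test, so the cost of carrying a plasmid cannot decide which cells win. The readout is inhibition by the medium, backed by a direct drug assay. I can use the straightforward analysis.

1. I will confirm that the sensitive strain grew in the assay's ordinary growth control and that the sterile blanks stayed clear.

2. I will obtain its minimum inhibitory concentration in this medium, running an ampicillin dilution series if the facility has no value on file.

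3. I will plot measured ampicillin against sampling time for every culture and draw that concentration across the plot.

4. I will record the last sample above the line and the first below it. Those bracket the end of the inhibitory period more reliably than an extrapolated half-life would.

5. I will compare those intervals with the times at which the filtrates stopped inhibiting growth. Free β-lactamase can pass through a filter and keep working during incubation, so the growth test may show a shorter window.

6. I will report the extension in protection, low-expression minus standard, with the spread among cultures and the uncertainty from the sampling interval.

Provided the routine checks pass, my answer is that slower ampicillin breakdown keeps the medium inhibitory for longer. I will state that this applies to sensitive bacteria arriving early, while enough drug remains.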